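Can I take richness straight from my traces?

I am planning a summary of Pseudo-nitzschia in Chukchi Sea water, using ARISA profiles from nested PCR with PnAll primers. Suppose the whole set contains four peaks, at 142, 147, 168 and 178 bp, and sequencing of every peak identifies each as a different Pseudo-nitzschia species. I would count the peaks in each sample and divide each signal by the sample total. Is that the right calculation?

Best answer: Establishing what each peak is matters most, and your sequencing covers that for all four. Your calculation is right.

Counting everything goes wrong when a profile contains products from outside the genus. With nested PnAll PCR on Alaskan seawater and sea ice, Fragilariopsis oceanica commonly produces a peak at 190 bp. Treating it as Pseudo-nitzschia adds a species that doesn't belong and enlarges the denominator, making every real species' share smaller. In such profiles you would separate the peaks by identity and compare the all-peak result with one based on confirmed targets.

That peak does not turn up in every sample, though, and the set you describe has none. Nor does it have unidentified peaks, or two peaks representing the same species. All peaks and confirmed targets are the same list, so a second calculation would return identical numbers.

Take richness as the number of peaks in each sample, and take each proportion as peak signal divided by total signal. Mention the sequencing in your methods and write up the summary as planned.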